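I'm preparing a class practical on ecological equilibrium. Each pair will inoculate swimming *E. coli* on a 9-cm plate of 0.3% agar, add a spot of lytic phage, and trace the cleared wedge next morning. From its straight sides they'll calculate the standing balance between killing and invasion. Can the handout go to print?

Your students would be inferring equilibrium from the opening hours of a process. That is unreliable when a population's feeding sets its direction, because food spared by local mortality attracts the neighbours, and their change of course takes time to become visible.

The wedge is full of spared attractant. The class would calculate a permanent share for the phage from territory along the front that the bacteria would later regain.

Rewrite the handout to call the wedge an early phase. Given room, its sides can merge, leaving a slender infection that keeps up with the front. Two days beforehand, start a 24-cm demonstration plate, with bacteria near a corner, phage 2 cm ahead and mineral oil on top. Film it for 48 hours, and have students plot gap width, accepting a steady state only where width is constant and infection and front move equally fast.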